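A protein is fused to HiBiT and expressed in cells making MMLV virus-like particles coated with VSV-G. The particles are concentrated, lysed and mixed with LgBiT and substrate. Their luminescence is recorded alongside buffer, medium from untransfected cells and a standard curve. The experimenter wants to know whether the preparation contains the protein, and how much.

Start from what produces light. A tagged well contains reagent background, tag signal and a contribution from the particles themselves, which can give signal without HiBiT for reasons that remain unproven. Buffer and untransfected medium lack these particles, so subtracting either leaves that contribution credited to the tag.

After buffer subtraction, and within the linear range, the tagged reading is T = S + bPt, where S is specific signal, b is background per particle and Pt is particle input. One reading cannot determine both S and b. Dilution cannot either, because both terms shrink together.

Untagged particles at input Pu supply the missing equation, U = bPu. Substitution gives:

S = T − U × (Pt/Pu).

Therefore, make about three independent, identically concentrated preparations carrying the protein without its tag. Measure inputs by p30 ELISA and read all samples on one plate. Convert S with the standard curve only if it exceeds three standard deviations of the untagged preparations at that input. Otherwise, report it as undetected above particle background.

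When T is a hundred times bPt, the correction is 1%. For scarce protein, it can be the whole reading.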